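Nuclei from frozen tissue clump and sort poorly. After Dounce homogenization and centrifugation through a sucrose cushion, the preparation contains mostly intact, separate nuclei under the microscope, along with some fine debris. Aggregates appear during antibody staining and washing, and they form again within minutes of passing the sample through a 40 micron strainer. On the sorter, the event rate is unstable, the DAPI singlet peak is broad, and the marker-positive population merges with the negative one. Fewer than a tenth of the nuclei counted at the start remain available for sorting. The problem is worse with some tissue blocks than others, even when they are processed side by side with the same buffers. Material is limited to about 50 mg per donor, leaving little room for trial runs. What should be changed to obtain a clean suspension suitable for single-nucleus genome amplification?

The likeliest cause is DNA leaking from nuclei damaged by repeated pelleting and resuspension. It glues nuclei and debris together, so clumps return after straining, and fragile blocks suffer most. Gentler staining with fewer spins is the main fix, followed by better blocking and debris removal.

1. Stain in one step with a directly conjugated antibody for 30 to 60 minutes on ice. Dilute and sort without washing, or wash once at 400 to 500 g for five minutes in a cold swinging bucket rotor. Leave 50 microliters behind and resuspend with a wide-bore tip.

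2. Use PBS with 1% BSA and about 3 mM magnesium chloride throughout staining, in BSA-coated tubes. Protein limits sticking, while magnesium keeps chromatin compact. Omit detergent after lysis, and keep nuclei near one million per mL.

3. Reduce the initial damage by homogenizing straight from frozen in cold buffer with no more than 0.1% Triton X-100, starting at about ten strokes per pestle.

4. If debris or background staining persists, replace the sucrose cushion with an iodixanol step gradient and collect nuclei at the interface, which avoids a hard pellet.

5. Strain immediately before sorting through a 100 micron nozzle at a few hundred events per second. Gate singlets on DAPI area versus width, use single-cell mode, and check some sorted drops under the microscope.

Avoid DNase, which destroys the template, and formaldehyde, which compromises amplification.

Test first on comparable spare or animal tissue, splitting one preparation between the old and new staining methods and counting after each step. Wispy DAPI-positive strands indicate leaked DNA, whereas clumps around DAPI-negative material point to debris. Clumping only with antibody calls for titrating it and spinning the stock to clear aggregates. Judge marker separation once the singlet peak is tight.

Then start with 10 to 15 mg per donor. For blocks that still fail, sort on DAPI alone if cell identity can be sacrificed, or pick stained nuclei by micromanipulation.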